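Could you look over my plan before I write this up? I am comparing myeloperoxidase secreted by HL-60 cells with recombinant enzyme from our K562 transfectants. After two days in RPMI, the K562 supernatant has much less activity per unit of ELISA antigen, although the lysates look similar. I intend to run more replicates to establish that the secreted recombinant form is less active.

That conclusion could blame the protein for damage done by its surroundings. Hydrogen peroxide in culture medium irreversibly disables myeloperoxidase, to a different degree in each line, without removing its ELISA signal. Replicates would repeat the bias.

Regrow both lines in darkness in complete medium containing catalase, changed daily. Try 0.5 µM first, then find a shared dose beyond which specific activity stops rising. Add another 50 nM at harvest. Bind the enzyme to antibody-coated wells, rinse away the interfering catalase, and develop with TMB, measuring antigen separately. Pursue your interpretation only if the deficit remains.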